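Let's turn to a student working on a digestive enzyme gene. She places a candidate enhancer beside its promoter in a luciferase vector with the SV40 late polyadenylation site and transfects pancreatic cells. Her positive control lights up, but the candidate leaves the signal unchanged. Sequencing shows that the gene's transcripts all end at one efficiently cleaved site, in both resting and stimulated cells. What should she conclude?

Most of you would divide the normalized signal with the candidate by the signal without it and report no enhancement. Here, that is right.

You would hesitate if the gene had alternative 3′UTRs and a weak proximal site, because an enhancer might improve cleavage there, and the strong SV40 site would conceal it. But her gene has a single site that already works efficiently, so SV40 is a fair substitute. She should report the ratio with its uncertainty, state that she detected no enhancement under these conditions, and move to her next candidate.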